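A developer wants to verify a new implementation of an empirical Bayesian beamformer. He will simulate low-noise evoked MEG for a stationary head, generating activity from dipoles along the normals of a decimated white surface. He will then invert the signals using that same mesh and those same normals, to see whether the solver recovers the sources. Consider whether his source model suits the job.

1. When would these normals be worth replacing?

They are worth replacing when this beamformer is applied to clean, evoked head-cast recordings from real brains. White-to-pial link vectors then improve fit in nearly everyone, while refined normals add little.

2. Which detail settles his case?

The normals themselves generate his signals, so they are the true orientations by construction.

3. What should he use for the inversion?

Changing the directions would introduce a mismatch that could be mistaken for a solver fault. He should use the decimated normals for both simulation and inversion.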